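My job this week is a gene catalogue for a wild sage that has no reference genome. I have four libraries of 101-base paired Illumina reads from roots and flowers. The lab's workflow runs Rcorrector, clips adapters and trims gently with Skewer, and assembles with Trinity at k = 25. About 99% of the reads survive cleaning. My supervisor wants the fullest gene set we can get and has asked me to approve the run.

Is so little filtering a worry? It would be if these reads were headed for SOAPdenovo-Trans at k = 25. There, gentle trimming can cost around half the recoverable BUSCO genes, probably because leftover errors or adapters tangle the graph, and a strict quality window is worth the lost reads.

Our workflow uses Trinity, though. The k-mer size is the same, but Trinity is far less sensitive to trimming, and keeping the extra sequence usually gives it slightly more genes. Cutting harder would buy a somewhat cleaner assembly at a small cost in completeness, which is the very thing I was asked to maximize.

So I'm approving the workflow as written. I'll keep the Rcorrector step, leave the Skewer settings alone and give Trinity the surviving pairs. The raw files will stay archived in case anyone wants variants later. Once it finishes, I'll do the routine assessment of BUSCO recovery, complete open reading frames and the share of reads that map back, and then move on to annotation.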